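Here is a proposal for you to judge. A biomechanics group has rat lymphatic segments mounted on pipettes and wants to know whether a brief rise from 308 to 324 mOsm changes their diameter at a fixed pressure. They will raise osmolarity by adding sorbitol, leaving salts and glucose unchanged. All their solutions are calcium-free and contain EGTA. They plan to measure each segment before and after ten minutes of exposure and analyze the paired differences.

Ask yourselves when the choice of sugar alcohol causes trouble. It matters when the readout is spontaneous beating. In rat diaphragm lymphatics, sorbitol can lower frequency by a fifth to a half at unchanged osmolarity, so its dose becomes entangled with the osmotic stimulus. For that kind of work you would check your glucose against about 5 mM, equilibrate in a non-suppressive glucose-only bath, and use mannitol for a validated period of roughly twenty minutes.

Now look at these solutions. They have no calcium, and EGTA binds any traces. The segments will not beat, and the measurement is passive diameter. There is no rhythm for sorbitol or glucose to depress, so the proposal can go ahead as written.

First, prepare both solutions from one batch of base, adding about 16 mM sorbitol to the test portion. Confirm the osmolarities with an osmometer and match the pH at 37°C.

Second, bring each segment to the chosen pressure, check for leaks, and wait in the control solution until its diameter is steady. A wall that is still stretching would give you a difference whatever you added.

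Third, record the baseline diameter, exchange the bath, and measure the same spot ten minutes later. Hold temperature and bath depth constant, since depth affects the pressure across the wall.

Fourth, return to the control solution and see whether any change reverses. Give some segments a control-to-control exchange as well, so that you know how much handling and time contribute.

Finally, subtract each baseline from its test value, average segments from the same animal, and report the mean difference with its confidence interval alongside the sham exchanges. Describe it as the response of the relaxed wall to a bath made hyperosmotic with sorbitol. That ordinary paired comparison answers the group's question.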